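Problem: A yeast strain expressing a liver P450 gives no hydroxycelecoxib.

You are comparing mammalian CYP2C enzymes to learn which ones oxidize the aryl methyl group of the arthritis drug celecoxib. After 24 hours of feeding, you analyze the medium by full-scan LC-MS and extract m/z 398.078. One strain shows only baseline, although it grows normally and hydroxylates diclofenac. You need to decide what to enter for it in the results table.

An endpoint sample shows only the products that survived the incubation, and a benzylic alcohol may not survive a day with yeast. It exchanges with its aldehyde, which can be drawn off irreversibly as acid despite the cell's reductases. Leave the table entry open and work through these checks.

1. **Extract the acid at m/z 412.057.** This is the protonated parent, 382.083, plus 29.974. Check the aldehyde at 396.062 too. Further oxidation is not universal, so treat it as a possibility to test in your strain.
2. **If acid appears, verify it.** It must rise above an empty-vector control and match a standard or the expected fragmentation. Then record the enzyme as active. Feeding hydroxycelecoxib to control yeast will show whether the host can complete the conversion.
3. **If all products are absent, assay microsomes.** Diclofenac turnover proves that the enzyme functions, but cells can still miss its activity toward another drug. Likewise, a microsomal negative needs a whole-cell test.
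4. **If the assays conflict, equalize the doses and measure uptake.** Do not blame poor entry without measuring it.

Enter "no activity detected" only when both preparations lack all three products.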